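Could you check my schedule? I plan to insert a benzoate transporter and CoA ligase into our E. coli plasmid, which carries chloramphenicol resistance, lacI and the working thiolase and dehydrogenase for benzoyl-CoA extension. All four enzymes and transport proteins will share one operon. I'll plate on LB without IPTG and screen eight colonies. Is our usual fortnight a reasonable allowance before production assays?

Whenever a schedule counts on uninduced genes being harmless, I ask what a little expression could do, since repression is rarely total. A transporter and ligase can apparently collect trace benzoate derivatives from rich medium and trap the cell's small stock of CoA. That can hold up cloning indefinitely.

For that to happen, however, the thioester must have nowhere to go. Your recipient plasmid already carries the enzymes that convert it to more readily hydrolyzed products, so no correct clone will have uptake and activation without them. This arrangement can be cloned on ordinary rich medium. Keep the LB, screen your eight colonies, verify the clones as you normally would, and allow the usual fortnight.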